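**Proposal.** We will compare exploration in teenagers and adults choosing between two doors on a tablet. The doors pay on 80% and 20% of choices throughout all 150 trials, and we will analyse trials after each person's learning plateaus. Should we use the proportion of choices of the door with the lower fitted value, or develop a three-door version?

**Review.** Scores like this can mislead when a second trait pushes them up, much as leaf structure probably makes the underside of a wheat leaf read wetter on some reflectance indices. In reversal tasks, that trait is habit. People keep choosing their former favourite for dozens of trials after its value drops, and those choices get counted as exploration.

That requires the practised option to become the lower-valued one. Your payoffs stay fixed, and at plateau the practised door is also the better door. Repeating it adds nothing to the count. Keep two doors, calculate the usual proportion for each person over the plateau trials, and compare the age groups.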